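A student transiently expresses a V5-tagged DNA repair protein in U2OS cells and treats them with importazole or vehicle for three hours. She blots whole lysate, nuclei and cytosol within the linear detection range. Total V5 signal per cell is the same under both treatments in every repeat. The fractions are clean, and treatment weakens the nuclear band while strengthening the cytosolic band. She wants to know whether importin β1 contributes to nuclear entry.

Compare each fraction directly with its vehicle counterpart, and read the shift as redistribution.

**Question 1. When would that reading be unsafe?**

It is unsafe when importazole reduces the total amount of a plasmid-expressed protein, which can happen within three hours. Both bands may then weaken despite an import block. One needs a similarly tagged non-nuclear control and a nuclear loss greater than the general decline. Because laboratories and proteins differ in this respect, check each construct in unfractionated lysate.

**Question 2. Which observation settles the matter here?**

Total V5 signal per cell is unchanged. She measured this for the protein of interest, in the same cells and at the same time point, so reduced abundance cannot explain the weaker nuclear band. No correction for it is needed.

**Question 3. What should she calculate and conclude?**

She should normalize nuclear V5 to lamin and cytosolic V5 to GAPDH, then report drug relative to vehicle for each repeat. A consistent nuclear decrease with a cytosolic increase supports import through importin β1.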